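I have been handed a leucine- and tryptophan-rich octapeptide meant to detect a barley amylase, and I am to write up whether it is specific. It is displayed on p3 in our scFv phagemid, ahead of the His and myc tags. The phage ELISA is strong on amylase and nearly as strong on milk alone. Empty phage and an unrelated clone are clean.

My first thought is to call it sticky, but what have I actually tested? The peptide sits on roughly 25 residues of tags and spacer, and that combination can bind blocked wells even when the peptide is selective. Neither clean control contains the combination. Another blocker would still leave me testing the same fusion.

So I need to keep the peptide and change its linker. I'll delete the tags and amber codon by inverse PCR, leaving signal peptide, octapeptide, three alanines and p3. Anti-phage detection needs no tag. Then I'll titrate both versions at matched virion concentrations on amylase and milk-only wells, with peptide-free phage from each vector.

If the milk signal drops and amylase binding holds, I keep the peptide in the short vector and check a synthetic copy. If background stays, I look at binding to plastic or milk components. I'll lengthen the spacer only if amylase binding disappears.

The evidence for this fix is narrow and its mechanism unsettled, so my verdict waits for that plate.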